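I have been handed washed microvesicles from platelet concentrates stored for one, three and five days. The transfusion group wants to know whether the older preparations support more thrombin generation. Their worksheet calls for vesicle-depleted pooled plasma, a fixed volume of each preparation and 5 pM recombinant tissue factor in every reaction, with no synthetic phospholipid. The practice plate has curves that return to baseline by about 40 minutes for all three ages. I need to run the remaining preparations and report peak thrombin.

Every reaction gets 5 pM tissue factor, so the reagent starts coagulation and the vesicles mainly supply the membrane surface.

That matters because I would plan differently if washed vesicles had to start the reaction alone. The plasma's tissue factor pathway inhibitor then holds weak samples back, leaving late, unfinished curves with poor duplicates. In that case I would block the inhibitor with antibodies and collect the pool in low-contact-activation tubes to keep the blank flat. Here the trigger is ample, and the completed practice curves agree with that. Antibodies would change the assay without fixing anything.

I will follow the worksheet in untreated plasma. Each preparation goes in duplicate, with calibrator wells from the same pool and all three storage ages on each plate. A well with tissue factor but no vesicles will show what residual membrane contributes, and I do not need it to be flat. After the usual checks of curves and duplicates, I will compare peaks across days and report them as support of tissue factor–triggered thrombin generation.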